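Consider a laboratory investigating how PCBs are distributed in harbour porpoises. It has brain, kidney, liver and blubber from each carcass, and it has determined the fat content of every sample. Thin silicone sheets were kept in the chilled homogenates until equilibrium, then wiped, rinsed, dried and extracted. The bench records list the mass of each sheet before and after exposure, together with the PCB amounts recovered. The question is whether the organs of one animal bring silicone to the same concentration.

Dividing the amount recovered by sheet mass overstates the answer, because silicone absorbs some lipid along with the PCBs dissolved in it. This uptake is specific to the tissue and does not follow fat content. Expect a gain of roughly 0.3% in brain, twice that in the leaner kidney, and around 1% or a little more in liver and blubber. Scaling by fat content can thus rank uptake backwards, while a common factor hides differences of twofold or more.

For every sheet, calculate f = (final mass − m)/m, where m is its initial mass. Its polymer concentration is C = A/[m(1 + Kf)], where A is the blank-corrected amount and K is the lipid/silicone partition coefficient. Use the congener's own K, or 23 as a rough fallback.

Uncorrected values run about 7% high in brain, 15% in kidney and a quarter or so in liver and blubber. Compare organs within each animal, both ways. The typical gains rest on little evidence and individuals may reverse the order, so check your own with replicate sheets and weighing blanks.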